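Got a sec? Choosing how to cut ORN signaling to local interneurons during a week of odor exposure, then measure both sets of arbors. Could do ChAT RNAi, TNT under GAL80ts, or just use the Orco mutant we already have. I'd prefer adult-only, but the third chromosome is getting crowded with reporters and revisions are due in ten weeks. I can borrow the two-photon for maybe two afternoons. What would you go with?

I'd use ChAT RNAi under GAL80ts, provided you can confirm the knockdown. TNT blocks release more reliably, but can damage ORN axons, especially in young adults or at 30°C, confounding your arbor measurements. Orco mutants also develop axon degeneration, and aren't adult-only.

1. In weeks one to four, combine the stocks, using second chromosome or X insertions for GAL80ts and the RNAi where available. Label the interneurons with LexA or QF so the knockdown stays in ORNs. Build at 25°C, and set up TNT in parallel as a fallback.

2. In weeks five to seven, rear the experimental flies at 18°C. Shift RNAi adults to 29 to 30°C about three days before exposure, since existing ChAT must turn over. If your effect needs exposure just after eclosion, that delay could miss it, and TNT is a risky substitute at that age.

3. Around week eight, use one two-photon afternoon at the start of exposure and one at the end to check that interneuron odor responses are reduced, using GCaMP flies.

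4. Measure fixed arbors by confocal, comparing odor and solvent in knockdown and equally warmed control RNAi flies.

Test the RNAi now with a simple driver cross and ChAT staining. If it's weak, use TNT with inactive controls. To limit damage, start by keeping those flies at 17°C until about eight days after eclosion, then give four days at 27.5°C with odor. A full week needs its own pilot. Confirm the block on the two-photon, and check ORN counts and axon continuity in the solvent group, since inactive controls can't separate injury from silencing.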